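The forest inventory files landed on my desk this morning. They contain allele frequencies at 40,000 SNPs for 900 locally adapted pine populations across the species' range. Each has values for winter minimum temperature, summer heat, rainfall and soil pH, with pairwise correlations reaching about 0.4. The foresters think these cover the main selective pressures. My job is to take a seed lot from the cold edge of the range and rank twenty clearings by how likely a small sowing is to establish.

This calls for a geometric genomic offset, and the ranking will depend on how well I estimate the SNP effects. My default is a single latent factor mixed model with all four predictors.

I pause over the correlations. With just a few dozen populations, a joint model can assign shared effects erratically, and stacking coefficients from single-variable fits can rank sites better. Here, though, I have 900 populations for four moderately related variables. There should be plenty of places with similar winters and different summers, which is what the model needs to tell them apart. Separate fits would introduce double-counting with little noise to remove. I'll keep the joint model.

First, I'll apply the quality and frequency filters and put all L remaining SNPs into Y. I see no reason to screen for outliers, as that doesn't reliably help.

Second, I'll center and scale the four variables to form X, saving the constants so that I can transform the clearings identically.

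Third, I'll inspect a genetic PCA to decide how many latent factors, K, to include.

Fourth, I'll call `LEA::lfmm2(Y, X, K=K, effect.sizes=TRUE)@B` to get B, which has L rows and four columns.

Fifth, I'll form d, the scaled environmental difference between each clearing and the seed lot's origin, and evaluate dᵀBᵀBd/L with the off-diagonal terms intact. The smallest values go at the top of my list.

Last, I'll test stability by leaving populations out and refitting, and set the ranking beside one based on squared Euclidean distance. With this many populations, I can also fit two random halves and see whether they agree. Any disputed clearings get marked as uncertain.

A cold-edge source suits this analysis better than one from average conditions would. Still, I'll give the foresters only an order of preference, since an offset doesn't say what fraction of sowings will succeed.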